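This method tests whether a developmental enhancer needs activating input from a short site. Substitutions alone can make a site look essential when the enhancer can work without it. In transgenic mouse reporters of the highly conserved Shh limb enhancer, different 3–5 bp substitutions at one site abolish expression, yet removing about 300 terminal bases, including that site, leaves appreciable, correctly placed expression. Inverting the segment around one such substitution restores expression.

That silencing depends on local arrangement, probably because the damaged region disables the rest. Alternatively, the site may bind a real activator that counters a neighboring repressor, which truncation removes and inversion displaces. Opposing neighbors occur in a chick retina enhancer, where mutating one nearly abolishes activity, mutating the other raises it, and deleting both changes little.

Compare the wild type with two or three different spacing-preserving substitutions and with removal of the site and its surroundings. Prefer two nested truncations, since cutting even 40 bp deeper can weaken expression. Run them beside the full-length enhancer in your own system: a similar truncation of the chicken limb enhancer is essentially inactive in electroporated chick forelimbs, for unknown reasons.

If only the substitutions silence the reporter, invert the surrounding segment with and without a substitution, and repeat with different breakpoints. Segments of 49 and 80 bp work in the mouse enhancer. Rescue, with an active unmutated inversion, shows context dependence without identifying its mechanism. Before dismissing activating input, especially if inversion does not rescue, mutate neighboring sites alone and with the original substitution. Increased or restored expression suggests a repressor.

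The inversion rescue holds for one site in a conserved enhancer beside a reporter promoter. For other enhancers, include a regional deletion as a precaution, remembering that internal deletions also alter spacing, and build inversions only after the results disagree.

Tolerance at short range does not establish tolerance at long range. At the native mouse locus, the truncated enhancer drives a nearby reporter at roughly normal levels, but Shh, a megabase away, loses about 90% of its expression in hindlimbs and nearly all in forelimbs. Edit the endogenous enhancer before calling a region dispensable there.

The usual reading of lost activating input is supported when substitutions and truncation both reduce expression, although truncation also removes other sites. If substitutions do nothing, look for redundant or other sites. By default, pair substitutions with a regional deletion, and when they disagree, test inversions and neighboring sites before assigning the site a role.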